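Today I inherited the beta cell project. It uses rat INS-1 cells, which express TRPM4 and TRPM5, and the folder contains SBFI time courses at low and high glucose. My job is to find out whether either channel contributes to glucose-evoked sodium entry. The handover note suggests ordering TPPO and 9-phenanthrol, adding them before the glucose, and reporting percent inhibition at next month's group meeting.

What would I conclude if TPPO failed to shrink the signal? Very little. In gastric HGT-1 cells, 500 μM alone mimics the rise from 3 mM caffeine, and combining them about doubles it, despite most of caffeine's effect being lost on TRPM5 knockdown. That is one dose in another line, so I need a TPPO-only titration to learn whether mine do likewise. The spectral clash between 9-phenanthrol and SBFI will follow me into any cell, and nicotine can depress resting sodium.

So I will order siRNAs first. I need each channel silenced separately, mock and non-targeting controls, and qPCR confirmation. All groups get low and high glucose, with six wells each, on at least four independent occasions. I will start with a 30-minute comparison of 340/380 ratios, checking that timing against the existing traces. My response is R(high)/R(low) − 1, and I will report 1 − response(knockdown)/response(control).

I also want to see the rise disappear in sodium-free buffer. Any claim about insulin must wait for a secretion assay.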